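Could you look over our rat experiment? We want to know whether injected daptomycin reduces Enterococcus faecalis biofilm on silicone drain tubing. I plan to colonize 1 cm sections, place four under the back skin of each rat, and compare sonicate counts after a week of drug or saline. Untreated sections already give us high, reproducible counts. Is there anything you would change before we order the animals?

Your sections are hollow tubes lying where nothing will flow through them. Host tissue and immune cells can plug the bore, so enterococci inside may see little daptomycin. Sonication releases them anyway, which can make treated rats resemble controls even if the drug works. Good untreated counts cannot reveal this.

Halve each section along its length before adding bacteria, keeping the dimensions uniform. Implant the halves with the concave face pressed onto the underlying tissue, and confirm before closing that none has rolled over or overlaps another. Do the same for saline animals.

Begin dosing once untreated counts have levelled off. At removal, note orientation and plugging, average log10 CFU within each rat, and subtract the daptomycin group mean from the saline group mean.

The support for opening tubes is limited and comes from staphylococci in mice, and some drugs may enter whole tubes well enough. A small pilot with both shapes, each given drug or saline, will check your system. Success would show activity against tissue-exposed biofilm, without establishing that a closed drain could be cleared.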